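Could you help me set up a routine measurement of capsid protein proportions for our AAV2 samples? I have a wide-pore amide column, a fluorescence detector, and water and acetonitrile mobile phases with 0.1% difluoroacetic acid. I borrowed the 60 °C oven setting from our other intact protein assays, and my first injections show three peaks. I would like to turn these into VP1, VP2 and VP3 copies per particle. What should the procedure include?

Heat weakens retention in this hydrophilic interaction separation, and AAV2's VP1 and VP2 then run into each other. Your procedure should therefore specify a column near 25 °C. At your borrowed setting, enough VP1 can be counted as VP2 to roughly halve their ratio, although you still see three reproducible peaks.

1. Equilibrate at 25 °C and use a shallow gradient, leaving time for later elution. VP3 emerges first, followed by VP1 and VP2.
2. Inject the same material at 45 and 60 °C too. If VP2 gains what VP1 loses, you are seeing overlap. Keep the temperature that resolves them best with acceptable recovery and carryover. This check matters because support for 25 °C is narrow and columns differ.
3. Divide each area by that protein's tryptophan count, then scale the quotients to total 60. This adjusts for brightness but cannot unmix peaks.
4. Compare with deconvoluted intact mass spectrometry, treating neither answer as absolute. If the pair stays merged and you have no independent measurement, give their combined copies.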